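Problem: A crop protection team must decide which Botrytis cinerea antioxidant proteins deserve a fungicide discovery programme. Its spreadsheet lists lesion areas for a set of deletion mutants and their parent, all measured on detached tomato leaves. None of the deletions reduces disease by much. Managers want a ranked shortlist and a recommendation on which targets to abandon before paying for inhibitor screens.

The usual approach is to rank targets by lesion reduction and discard those near zero. Here that risks discarding useful ones, because detached tomato can understate the need for detoxification. AP1, for instance, can appear expendable yet contribute on several hosts. Rebuild the ranking as follows.

1. Verify agreement between independent transformants and normal germination and growth without stress. Assess generally unfit strains separately.

2. Most importantly, challenge attached bean, Nicotiana benthamiana and Arabidopsis at the same time as tomato, with every strain. No single host exposes every defect. Allow three runs, five plants per host and at least three inoculations per plant and strain.

3. Prepare 100,000 conidia/mL without pregermination, which would make them more oxidant-tolerant. Apply 20 µL drops in Gamborg's B5 plus 25 mM glucose to bean and tomato. Use B5 with 50 mM glucose and 0.3% agar for Arabidopsis. On N. benthamiana, set spore-bearing water-agar plugs over 10 µL of bean medium.

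4. Read at 48–60 hours. Calculate (infected area − droplet area) / parental mean of that corrected area, within host and run. Tabulate lesion frequency too.

5. Model size against strain, host and strain × host, accounting for run and plant. If the interaction holds, make a ranking for each host, since averaging could bury a strong effect.

6. Test the mechanism on normal and RBOHD activation-impaired Arabidopsis. Avoid the knockout, whose growth and defence hormones differ. Estimate R = (mutant/parent on impaired plants) / (mutant/parent on normal plants), with a confidence interval. This corrects for the parent's small gain. R above one supports preferential rescue, which need not be complete.

Shortlist targets with reproducible defects on relevant hosts, and label the others dispensable only in the assays performed. The host ranking has little independent support and confounds species with detachment and inoculation format. Pilot the intended crop, attached and detached, before committing funds.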